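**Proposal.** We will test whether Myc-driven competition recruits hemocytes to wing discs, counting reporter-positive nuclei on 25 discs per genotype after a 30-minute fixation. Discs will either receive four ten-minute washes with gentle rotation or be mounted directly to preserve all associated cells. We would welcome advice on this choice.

**Review.** The options differ in whether weakly attached material stays. When groups hold material with different strengths, extraction changes their comparison. Stained bacterial films, for instance, can retain unequal shares of dye in ethanol, disguising an increase.

Here, though, the retained portion is the informative one. Recruited hemocytes probably adhere more strongly, while direct mounting preserves a fluctuating background that could make the genotypes look alike.

I favour the four washes. Heavier loss from controls supplies the signal, although vigorous washing can destroy it. As results conflict between labs, please check zero to five washes on both genotypes and a known recruiting condition. Select a point where controls are consistently low and the positive condition retains cells, then hold it constant for the experimental discs.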